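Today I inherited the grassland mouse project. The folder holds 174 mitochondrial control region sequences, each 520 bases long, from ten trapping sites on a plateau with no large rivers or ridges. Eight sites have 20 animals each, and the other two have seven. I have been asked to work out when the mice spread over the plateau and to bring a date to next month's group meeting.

My first impulse is to run Arlequin's spatial model and take τ wherever it passes. But passing would not tell me whether it had skipped a second nonzero peak. If it followed a younger peak, I could make the original spread several times too recent.

So I need pictures first. I'll overlay fits on the mismatch distributions of the eight larger samples, provided they are polymorphic. Then I'll pool the plateau and see whether its peaks turn up within sites.

If there is one consistent hump that fits, τ and its bootstrap interval will do. If two keep appearing, or τ splits into camps, averaging is out. I'd need 1,000 SPLATCHE runs each for one and two expansions, and time for possible code changes. I'd compare means and 95% envelopes with our curves, and see whether single runs differ as our sites do.

Each supported mode then becomes years through mode × generation time/(1,040μ), across plausible rates per site per generation. Two dates would be tentative, as this approach is barely validated and old lineages meeting could fool me. I'll map the haplotypes and ask about nuclear data.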